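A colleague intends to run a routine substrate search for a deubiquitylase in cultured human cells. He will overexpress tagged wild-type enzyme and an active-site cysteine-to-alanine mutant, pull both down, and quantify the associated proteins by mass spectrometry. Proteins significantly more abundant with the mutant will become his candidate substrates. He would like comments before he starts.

The selection rule is the main thing to change, because an inactive enzyme can lose the very protein it is meant to trap. When overexpressed in U2OS cells, wild-type UCHL3 recovers Ku80 and its C95A mutant does not. His rule would reject Ku80, although UCHL3 deubiquitylates it in vitro. The loss is known for that one mutation and cell line, and its cause is uncertain, but he should allow for something similar with his enzyme.

1. Add a tag-only sample and process it alongside both baits in every replicate.

2. Compare wild type with the tag, and separately compare the mutant with the tag. Twofold enrichment at a 5% false discovery rate is a reasonable starting cutoff.

3. Retain hits from either comparison. Above all, do not remove a wild-type binder for being absent from the mutant.

4. Assay catalysis independently. For Ku80, a workable method is to treat GFP-Ku80-expressing cells with 500 μM phleomycin for 1 hour, purify the protein on beads, wash in high salt and divide the beads equally. Incubate with 1.53 μg of GST-UCHL3 or GST alone in 41 μl at 30 °C for 20 minutes, then blot for loss of ubiquitin. He should adapt the stimulus and reaction to his own proteins.

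5. To choose a bait for a particular partner, blot small pulldowns of all three constructs at matched bait recovery. If neither bait exceeds the tag, try another partner. If the mutant loses it, use wild type against the tag. If the mutant recovers as much or more, use both. This check neither explains a loss nor shows whether other partners are retained.

I recommend that he go ahead with the tag control added and with every wild-type binder eligible for follow-up.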